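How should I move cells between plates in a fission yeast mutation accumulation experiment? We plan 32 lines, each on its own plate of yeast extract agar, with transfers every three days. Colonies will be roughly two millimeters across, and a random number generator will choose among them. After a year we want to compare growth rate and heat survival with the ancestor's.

Most people would warn you against favoring healthy-looking colonies, but your random numbers already prevent that.

What remains is that a colony is bigger than the tip that samples it. Taking a fraction of anything uneven shifts the result toward whatever that fraction contains. Biochemists meet this when they spin debris out of worm homogenates: membrane-bound proteins go too, and the liquid misreports how much the animals had.

A toothpick would similarly leave most of your colony unsampled. With E. coli, repeatedly taking the center yields slower, more stress-resistant lines than taking the edge, probably because the center starves. Both your measurements could therefore be skewed, although that is unproven for your yeast.

Avoid letting location select your founders. On day three, scoop up the whole chosen colony, margin included, into 1 mL of phosphate-buffered saline. Vortex until evenly dispersed and promptly plate a dilution giving isolated colonies. To learn whether position matters in your species, add center-picked and edge-picked lines and compare both traits.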